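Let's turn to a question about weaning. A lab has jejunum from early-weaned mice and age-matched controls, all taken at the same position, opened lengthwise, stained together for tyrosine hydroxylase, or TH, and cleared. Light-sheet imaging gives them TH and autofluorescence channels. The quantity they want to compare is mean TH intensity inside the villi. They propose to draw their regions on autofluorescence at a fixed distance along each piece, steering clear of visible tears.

When would that proposal get you into trouble? It would if you were measuring the outer wall. Muscle can peel away almost undetectably and take the myenteric plexus with it, and bright bundles from the mesentery can slip inside your outline. For that measurement, you would inspect a 3D surface reconstruction, keep only wall with both plexuses complete, and trim off the bundles.

But this lab is measuring inside villi. Villi belong to the mucosa and project into the lumen. Neither the myenteric plexus nor the bundles on the outer surface ever fall within that region, so they cannot add to its sum or go missing from it. The proposal is sound, and we can go ahead with it.

First, code the files so that you don't know the groups, and confirm that the imaging settings match. Second, go to the agreed position in each piece. Third, outline the villi on autofluorescence from base to tip, using the same rule for the base every time and skipping any that are visibly torn or crushed. Leave out the spaces between them, along with any luminal debris. Fourth, apply that mask to the original TH channel. Fifth, add up the intensity within the mask and divide by its volume. Finally, compare the groups using one value per mouse, since villi from the same animal are not independent replicates.

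Then be careful about what you call the result. It is villus TH intensity. Dopaminergic cells in the mucosa can contribute to it, so it need not be purely sympathetic, and it depends on how much enzyme each axon holds as well as on how many axons there are. If the lab wants to say that early weaning changes fiber density, they should also measure fiber length within those same outlines.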